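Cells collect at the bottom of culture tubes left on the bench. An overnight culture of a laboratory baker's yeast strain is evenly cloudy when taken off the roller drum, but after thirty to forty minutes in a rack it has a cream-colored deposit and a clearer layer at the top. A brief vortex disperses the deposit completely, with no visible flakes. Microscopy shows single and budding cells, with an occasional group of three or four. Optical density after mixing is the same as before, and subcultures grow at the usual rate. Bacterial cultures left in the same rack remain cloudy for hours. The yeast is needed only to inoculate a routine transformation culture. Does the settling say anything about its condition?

No, this is normal settling, and the culture is fine to use. Yeast cells are about 5 µm across, with dozens of times the volume of a typical bacterium, so they sink noticeably within half an hour. Bacteria sink far more slowly, and many also swim. Easy resuspension, mostly single or budding cells and normal regrowth all point to a healthy culture without significant flocculation. Occasional groups of three or four are usually daughters that have not yet separated.

For the transformation culture:

- Vortex immediately before measuring or inoculating, since sampling a settled tube gives the wrong number of cells.
- Dilute the overnight culture 10- to 20-fold for the OD600 reading, and read it promptly, because cells settle in cuvettes too.
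- Inoculate warm YPD to an OD600 of about 0.2 and shake at 30 °C for two doublings, usually four to five hours, before harvesting.

An hour or two in the rack beforehand will do no harm.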